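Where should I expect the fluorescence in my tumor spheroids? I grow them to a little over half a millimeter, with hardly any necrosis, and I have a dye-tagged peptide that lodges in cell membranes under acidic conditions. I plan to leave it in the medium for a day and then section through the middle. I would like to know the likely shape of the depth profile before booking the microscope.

Best answer: Expect the center to be brightest if you use pH-low insertion peptide (pHLIP) variant 3 at 2 µM for 24 hours. Limited penetration suggests inward fading, but inserted peptide probably stays put and accumulates where it is acidic. Look for a moderate rim, a trough around 50-100 µm deep, and a much brighter core. Run non-inserting K-pHLIP in parallel, which should reproduce only the nonspecific rim. Call tissue acidic where pHLIP alone rises beyond the trough. Evidence is limited to one colorectal line, so confirm these boundaries in yours.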